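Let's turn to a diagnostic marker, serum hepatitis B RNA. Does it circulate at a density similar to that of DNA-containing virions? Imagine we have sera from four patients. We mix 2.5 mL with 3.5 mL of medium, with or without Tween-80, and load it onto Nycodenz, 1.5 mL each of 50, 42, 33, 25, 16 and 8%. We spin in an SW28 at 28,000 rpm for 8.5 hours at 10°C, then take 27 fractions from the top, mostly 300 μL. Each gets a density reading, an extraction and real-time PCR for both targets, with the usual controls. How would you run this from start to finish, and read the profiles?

I first wonder whether 8.5 hours is enough for banding. At roughly 100,000 g, virions initially travel centimetres per hour, so even allowing for viscosity and declining buoyant mass, they should approach their density.

Could the gradient be too coarse? The steps smooth by diffusion, and 300 μL spans roughly 0.01 g/mL. That should separate virions from substantially denser naked capsids. Vesicles might overlap, but that limits claims about the carrier's identity without spoiling the density comparison.

I'd layer from 50% up to 8% in 17 mL tubes with matching buckets, add the 6 mL samples, preincubated with or without Tween-80, top up, balance and spin with gentle braking. Since 27 fractions of 300 μL cover only 8.1 mL, I'd take larger cuts through the load and lightest layer. I'd measure density by refractometry, extract with a recovery spike, and run DNA PCR alongside DNase-treated RT-PCR with no-RT controls.

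Then I'd plot each target's percentage of recovered copies against density for each patient. I expect untreated peaks within a fraction or two of each other, meaning that RNA circulates at a density similar to DNA virions. A shared denser shift with Tween would support enveloped capsids, while no shift could simply mean this mild detergent left envelopes intact.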